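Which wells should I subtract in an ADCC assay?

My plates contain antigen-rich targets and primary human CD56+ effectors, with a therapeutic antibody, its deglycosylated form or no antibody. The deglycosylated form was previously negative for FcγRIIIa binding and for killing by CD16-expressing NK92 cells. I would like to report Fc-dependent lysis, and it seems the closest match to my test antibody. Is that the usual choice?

Lysis in each well combines natural killing with whatever the antibody triggers, and primary cells respond to stimuli far too weak for NK92 cells. A deglycosylated antibody can therefore still kill, with a curve displaced perhaps 200-fold and roughly 40% of the parent's lysis at 1 µg/ml. Subtracting it would discard real activity.

Subtract the no-antibody wells. Run both forms through identical dilutions in every donor, and accept the control as silent only where it matches those wells. Those rough figures come from trastuzumab, so let your titration establish yours.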